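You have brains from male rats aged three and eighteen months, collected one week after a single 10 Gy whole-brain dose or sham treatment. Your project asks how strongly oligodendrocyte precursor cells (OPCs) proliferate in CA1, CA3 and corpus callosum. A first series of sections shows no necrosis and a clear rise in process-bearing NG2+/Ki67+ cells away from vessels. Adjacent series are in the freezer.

These counts arise when a cycling nucleus sits inside an NG2-labeled cell, and both OPCs and microglia can produce that picture. Most dividing microglia keep extensive processes, and they need no overt lesion to label for NG2.

**Question 1. Why does comparison with shams fail to cancel the error?**

Radiation changes the mixture. In young adults, expect roughly eight times as many dividing microglia at this point, even if total microglial density falls. OPCs respond too, but generally less steeply, so pooling tends to overstate their response. CA1 and CA3 are probably most vulnerable, since dividing OPCs start out about ten times sparser in gray matter.

**Question 2. What should you do with the frozen series?**

The essential step is to label Ki67, NG2 and Iba1 together in irradiated rats and shams of each age. Do not substitute CD68, which misses many microglia. Collect confocal stacks at about 0.5 µm intervals and require labeling around the nucleus being scored, because NG2+ processes often touch microglia. Assign all Iba1+ cells to microglia or macrophages, whatever their NG2 signal. Count nonvascular NG2+/Iba1− cells as presumptive OPCs. Then stain further sections for NG2, Iba1 and PDGFRα to verify that nearly all such cells are PDGFRα+.

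**Question 3. How do you calculate and present the result?**

Measure c, the Iba1+ fraction of NG2+/Ki67+ cells, in every group and region, since no standard value exists. Then use:

Corrected fold change = pooled fold change × (1 − c_irradiated)/(1 − c_sham).

Suppose, purely for practice, that the pooled rise is fivefold and c goes from 0.10 to 0.28. The corrected rise is 5 × 0.72/0.90, or fourfold.

Give both dividing populations per cubic millimeter for each age and region at one week. Expect the response to be temporary, and do not treat it as proof of a larger OPC pool or new oligodendrocytes.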